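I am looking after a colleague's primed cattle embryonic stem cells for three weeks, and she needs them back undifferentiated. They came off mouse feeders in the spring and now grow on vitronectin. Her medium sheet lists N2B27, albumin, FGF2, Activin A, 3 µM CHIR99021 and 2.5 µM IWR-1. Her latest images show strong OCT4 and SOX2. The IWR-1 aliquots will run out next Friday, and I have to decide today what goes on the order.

IWR-1 can become dispensable once feeders, the likely WNT source, are gone. With vitronectin, FGF2 and Activin A, both markers can last four passages or more without it, provided nothing activates WNT. Labs disagree on that, so anyone using such a medium should check by withdrawal and an agonist challenge.

Her recipe, though, already contains 3 µM CHIR99021. That activates WNT signaling at every feed, and without IWR-1 I would expect OCT4 and SOX2 to disappear. I will reorder it, keep it at 2.5 µM and stain as usual before handing the cells back.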